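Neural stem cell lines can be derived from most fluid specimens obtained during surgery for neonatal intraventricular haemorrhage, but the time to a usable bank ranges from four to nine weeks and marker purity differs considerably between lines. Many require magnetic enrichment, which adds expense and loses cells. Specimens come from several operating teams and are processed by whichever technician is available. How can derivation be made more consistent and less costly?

Standardise the collection first. With several operating teams, the likeliest source of variation in purity is which fluid reaches the laboratory. Fluid drawn before irrigation tends to give cultures much richer in CD133-positive cells than lavage does, and the gap persists through early passages, so using it alone should reduce the need for enrichment.

1. Give every team the same kit, requesting the first draw, before any irrigation, in a capped and labelled sterile syringe. Culture any backup lavage separately, since pooling probably lowers purity. Record volume, collection time, gestational age and days since haemorrhage.
2. Process within about an hour of collection, using one written protocol and a few trained technicians.
3. Seed by viable nucleated cell count, for example 50,000 per cm² on laminin, and wash off red cells after 24 to 48 hours. Use reserved lots of supplements, with 20 ng/mL each of EGF and FGF2.
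4. Passage at 70 to 80% confluence, since overgrowth encourages differentiation.
5. Measure CD133 and CD45 at passages 1 and 3. Enrich only lines that remain below a preset threshold, perhaps 50% CD133-positive, at passage 3, as further passaging is unlikely to raise it much. Try brief Accutase harvesting first, which leaves many macrophages behind.
6. Freeze an early backup, and define a usable bank by cell number, identity, sterility and post-thaw recovery.

Before changing everything, compare existing lines by team, fluid fraction, delay and technician. Then culture paired first draws and lavage from three or four operations, and split some specimens between technicians. Compare CD133 at the same passage and track time to bank, since a purer culture is not necessarily faster. Variation that remains is probably largely donor biology.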